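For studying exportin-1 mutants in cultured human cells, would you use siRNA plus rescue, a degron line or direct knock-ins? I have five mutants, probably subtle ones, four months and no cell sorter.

I would use rescue, with inducible, single-copy constructs in an existing Flp-In T-REx line. Drug selection replaces sorting, and matched expression helps reveal subtle differences. For exportin-1, you can also replace the siRNA with an inhibitor, because C528S confers resistance to selinexor and leptomycin B.

1. In weeks 1 to 3, clone wild type and all five mutants with C528S, a small tag and silent siRNA-resistance changes. Include empty vector.
2. In weeks 4 to 8, select hygromycin-resistant pools, two independently per construct. Titrate doxycycline, roughly 1 to 100 ng/ml, to endogenous protein levels, since overexpression hides weak defects. Even endogenous levels of a recycled carrier may leave enough spare capacity to hide them, so also find the lowest dose at which wild type still rescues.
3. In weeks 9 to 12, inhibit the endogenous protein, starting with 1 µM selinexor for 1 to 3 hours. Measure nuclear/cytoplasmic ratios of RanBP1 and a weak NES reporter, which should expose smaller defects. Retest any normal-looking mutant beside wild type at the low dose, matching protein levels by blot.
4. Use the last month to confirm with 10 to 20 nM siRNA for 48 to 72 hours.

C528 lies in the cargo-binding groove, so for groove mutants, omit C528S and use siRNA from the start. Without a Flp-In line, use low-multiplicity lentiviral pools.

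A degron is better if a validated line already exists, but building one could consume half your time. Knock-ins are best for long-term phenotypes at native expression, so reserve them for your best one or two mutants, cloned by limiting dilution.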